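An X-ray scientist would expect tough collagen to withstand resin embedding better than delicate muscle filaments. Yet in the resin Technovit 9100, collagen's scattering peaks can disappear, for unknown reasons, while the filaments still register. A preparation can thus erase one feature while keeping enough others to seem trustworthy.

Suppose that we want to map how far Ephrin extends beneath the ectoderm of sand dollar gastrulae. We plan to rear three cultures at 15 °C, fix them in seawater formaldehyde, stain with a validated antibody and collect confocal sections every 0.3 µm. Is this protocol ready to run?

Here a molecule's range is judged from a single chemical treatment. Whatever that treatment fails to hold drops out of the map, leaving signal on the structures that remain. The cell bodies could reassure us as the muscle peaks do, although the chemistry differs, while lost extensions make the range look too short.

In sea urchin embryos, routine formaldehyde and methanol both stain the right ectoderm but lose its cytonemes, basal threads up to 15 µm long that carry most Ephrin signal. Twenty minutes in PEM fixative preserves them. The same loss is only a suspicion in sand dollars, so run a pilot. Start with 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8, alongside the seawater fixative. Stain actin with phalloidin, and adopt whichever retains long basal threads and an intact blastocoel.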